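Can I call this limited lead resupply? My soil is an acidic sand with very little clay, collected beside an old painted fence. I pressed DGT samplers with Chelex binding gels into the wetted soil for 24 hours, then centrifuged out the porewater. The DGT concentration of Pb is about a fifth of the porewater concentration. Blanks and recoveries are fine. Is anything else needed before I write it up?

Yes, you can call it limited resupply. That interpretation requires a sampler that simply removes metal, so the detail to check is the binding gel.

Trouble arises with TK100, which people choose when they want Sr along with Pb. It releases protons during uptake, and this is the likely reason it draws extra Pb off soil particles and inflates the ratio severalfold. A poorly buffered sand would be especially vulnerable. Your gels are Chelex, however, which is the appropriate resin for native Pb resupply. You need neither a second deployment nor a correction.

Report the ordinary calculation. Multiply the eluate concentration by the combined gel and eluate volume, and divide by the recovery to get the mass M. Then cDGT = MΔg/(DAt), where Δg is diffusion layer thickness, D is the diffusion coefficient at your temperature, A is window area and t is time. Finally, R = cDGT/csolution.

An R around 0.2 means that Pb became depleted next to the window and the solids only partly replaced it.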